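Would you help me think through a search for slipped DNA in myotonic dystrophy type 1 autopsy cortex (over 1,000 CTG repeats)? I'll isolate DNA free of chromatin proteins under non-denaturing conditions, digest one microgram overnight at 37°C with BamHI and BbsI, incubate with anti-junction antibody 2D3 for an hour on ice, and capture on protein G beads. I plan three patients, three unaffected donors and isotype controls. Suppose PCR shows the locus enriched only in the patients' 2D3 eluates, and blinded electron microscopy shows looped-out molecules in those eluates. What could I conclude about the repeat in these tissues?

The main question is whether the loops could form after the DNA leaves the tissue. Removing nucleosomes releases constrained supercoiling, and a long CTG tract has many ways to re-pair out of register. Your unaffected donors wouldn't reveal this, because their repeats are short. However, making stable slip-outs from a paired duplex requires opening a substantial stretch of GC-rich DNA. Your extraction is non-denaturing, 37°C in restriction buffer is far below its melting temperature, and breakage and digestion relieve torsional stress. Brief local breathing overwhelmingly closes back in register, so this is unlikely to account for your signal, provided you avoid heating or drying the DNA.

The antibody could also, in principle, stabilise junctions that form only transiently. But an hour on ice with relaxed, linear fragments offers very little opportunity for them to arise, so capture of existing junctions is much more likely.

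A narrower limitation is that microscopy doesn't identify sequence. The locus makes up only about a millionth of your input, and 2D3 can bind junctions elsewhere, so even strong enrichment doesn't make every looped molecule a DMPK fragment. That limits what you can say about individual images, but leaves the locus-specific PCR evidence intact.

You could reasonably conclude that some DMPK molecules in these patients' cortex carry slipped-strand junctions, most likely on the expanded allele and most likely present before extraction, with the microscopy providing structural support. You would not have established what fraction is slipped, which cell types carry them, or whether they cause repeat expansion. If you want to attribute loop sizes and positions to the repeat itself, identify the imaged fragments with a probe against the flanking sequence.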